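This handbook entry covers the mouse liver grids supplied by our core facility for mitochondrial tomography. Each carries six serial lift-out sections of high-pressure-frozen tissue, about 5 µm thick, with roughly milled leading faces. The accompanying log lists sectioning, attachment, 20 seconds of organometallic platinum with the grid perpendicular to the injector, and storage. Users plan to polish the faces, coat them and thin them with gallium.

Follow that plan. Polishing before coating falls short when the beam enters a bare section top, whose roughness probably becomes grooves in the face. These grids received platinum after sectioning, so their tops are already protected and need no extra deposition.

1. Set the grid perpendicular to the ion beam and polish each face with a cleaning cross-section at 30 kV and 1 nA. This removes roughness that would leave gaps in the front coating.
2. Image the faces, because any remaining grooves are easiest to correct now.
3. Coat the faces for about 60 seconds at a milling angle near 10°, since the thinning beam will enter there.
4. Reduce the thickness to 500 nm while stepping down from 1 nA to 0.1 nA, which gives finer control as the lamella becomes fragile.
5. Finish at 50 pA to 150–200 nm, with 0.4–0.8° of overtilt so that the rear thins evenly.

Experience with this preparation varies among labs. Confirm on your first liver lamella that cryo-TEM shows continuous platinum and little streaking.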